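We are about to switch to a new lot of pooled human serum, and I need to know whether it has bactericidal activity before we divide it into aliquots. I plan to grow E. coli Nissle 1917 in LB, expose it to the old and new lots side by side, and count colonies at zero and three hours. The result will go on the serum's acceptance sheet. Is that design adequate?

Yes. Relying on LB misleads when killing is used to declare a strain safe, since Nissle dies in human serum after LB but multiplies after M9 glucose and resists when taken from mono-colonized mouse feces. Your conclusion concerns only the serum, and a reliably susceptible culture is just what that requires. Wash the LB cells in PBS, adjust to 2 × 10⁷ cells/mL and add 25 µL to 75 µL of each lot. Leave them unshaken at 37 °C for three hours, and accept the new lot if it kills comparably to the old.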